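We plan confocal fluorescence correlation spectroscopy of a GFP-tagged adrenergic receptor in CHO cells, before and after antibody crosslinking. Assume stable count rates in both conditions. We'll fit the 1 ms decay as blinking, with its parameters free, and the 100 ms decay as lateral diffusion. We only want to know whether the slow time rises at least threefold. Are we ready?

Bleaching could shorten a slow receptor's apparent transit, but your stable count rates answer that concern. The focus does include cytoplasm, and adjacent material tends to be credited to the target, as loose pigment is in the spectra of purified photosystems. Receptors diffusing on internal membranes may well supply your 1 ms decay, inflating the fitted dark fraction and surface number.

To mislead you, though, they would have to affect the quantity you use. Their correlation has almost vanished by 100 ms, and your free fast term absorbs most of it. The small remaining mismatch can't manufacture a threefold slowing. Run the plan as it stands, and compare the slow times.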